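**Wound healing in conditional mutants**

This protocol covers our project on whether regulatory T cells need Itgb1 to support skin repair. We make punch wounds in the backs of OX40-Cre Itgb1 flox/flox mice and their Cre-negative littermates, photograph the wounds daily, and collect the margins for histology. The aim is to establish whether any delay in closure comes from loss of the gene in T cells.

A hasty comparison could blame T cells for a keratinocyte defect, because OX40-Cre also recombines extensively in healthy epidermis and follicles.

1. Treat intact mutants as knockouts in both compartments, since littermate controls cannot separate them.
2. Transplant their marrow, or Cre-positive marrow with wild-type Itgb1, into irradiated, congenic, Cre-negative hosts, so that the epidermis keeps the gene.
3. Allow eight to twelve weeks and verify chimerism before wounding, because reconstitution takes time.
4. Credit marrow-derived cells only if the delay follows donor genotype. Confirm with purified T cell transfer, because marrow supplies other lineages.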